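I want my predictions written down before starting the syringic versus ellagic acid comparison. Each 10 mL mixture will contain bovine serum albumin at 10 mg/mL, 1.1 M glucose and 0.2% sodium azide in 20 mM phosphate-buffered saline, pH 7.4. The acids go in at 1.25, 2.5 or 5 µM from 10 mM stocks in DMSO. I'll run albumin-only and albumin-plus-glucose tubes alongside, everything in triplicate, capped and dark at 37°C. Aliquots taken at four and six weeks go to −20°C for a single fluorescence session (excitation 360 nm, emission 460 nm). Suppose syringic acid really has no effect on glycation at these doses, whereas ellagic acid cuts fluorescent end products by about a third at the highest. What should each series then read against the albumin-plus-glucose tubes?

Each tube contains about 150 µM albumin, carrying roughly 9 mM lysine residues, against 1.1 M glucose. Glucose cannot run out, and fluorescence should rise well above the albumin-only background by four weeks. At 5 µM, ellagic acid amounts to one molecule per thirty albumins, so the supposed effect would have to arise through something like trace-metal binding rather than blocking lysines. Taking that effect as given, the question is whether the readout reports it faithfully.

One possible distortion is DMSO, which the comparison tubes lack. The top dose is a 2,000-fold dilution, giving 0.05%, or about 7 mM. That is far more than the test compound, and DMSO scavenges hydroxyl radicals, so it might seem able to make both series look inhibitory. However, it competes with 1,100 mM glucose and about 30 mM azide. Rough scavenging rates are 5 × 10⁷ per second for DMSO, 2 × 10⁹ for glucose and 4 × 10⁸ for azide. DMSO would intercept only about 2% of those radicals, far too little to mimic a one-third reduction.

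Another is optical interference, because ellagic acid absorbs near 360 nm. With an extinction coefficient of roughly 10,000 per molar per centimetre, 5 µM gives an absorbance near 0.05. That would remove about 5% of the signal in an undiluted 1 cm cuvette, and less with dilution or a shorter path. It could slightly deepen the apparent inhibition. Syringic acid barely absorbs there, and neither acid should fluoresce appreciably beside this much glycated albumin.

After subtraction of the albumin-only background, the syringic acid series should therefore read about 100% of the albumin-plus-glucose tubes at all three doses. Ellagic acid should read about two-thirds at 5 µM, possibly a few points lower from absorption. If its dose response is approximately linear, rough predictions are 83% at 2.5 µM and 92% at 1.25 µM. Absolute fluorescence will probably be higher at six weeks than at four, with a similar relative pattern.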